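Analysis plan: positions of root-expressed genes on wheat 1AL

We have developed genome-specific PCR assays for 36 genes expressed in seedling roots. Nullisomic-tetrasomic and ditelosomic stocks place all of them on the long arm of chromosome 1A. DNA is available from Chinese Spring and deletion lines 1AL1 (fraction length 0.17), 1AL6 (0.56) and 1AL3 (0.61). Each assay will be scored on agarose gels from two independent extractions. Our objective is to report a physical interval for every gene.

Primary assignment. Only 1AL1 and 1AL3 will define boundaries. Genes amplifying from both will be reported at 0–0.17, from 1AL3 only at 0.17–0.61, and from neither at 0.61–1.00.

Role of 1AL6. These scores will be supplementary, because the line carries some markers from beyond 0.61. PCR cannot tell whether a template sits on the shortened arm or elsewhere, so reading its bands as proximal could misplace distal genes in both extractions. We will not report a 0.56–0.61 bin.

Panel validation. Before assignment, we will score several established, well-spaced distal markers and tabulate all results by breakpoint. Each loss must recur in every line retaining less of the arm. Any line with reproducible exceptions at several markers will be withdrawn as a boundary and its aberration records reviewed. Since evidence on 1AL6 is sparse, this will also characterize our seed lot.

Missing data. A 1AL6-positive gene without a usable 1AL3 score will be listed as "1AL, bin unresolved".

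Final check. Assignments will be compared with syntenic gene order, allowing for local disagreement.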